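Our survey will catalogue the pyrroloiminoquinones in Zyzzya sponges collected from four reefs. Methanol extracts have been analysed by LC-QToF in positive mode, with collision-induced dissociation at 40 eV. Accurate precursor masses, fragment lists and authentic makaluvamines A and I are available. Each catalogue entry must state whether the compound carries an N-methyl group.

Entries will read "putative N-methyl" only if they match an N-methyl reference spectrum, or if both precursor formula and class-specific core fragments exceed the unmethylated parent by CH₂ (14.0157 Da), after other substituents are considered. Losses of •CH₃ or CH₄ will not qualify an entry, because methyl-free members of this family also produce them, apparently through core rearrangement. Compounds whose formulas and fragments support a methyl-free structure will read "putatively unmethylated", and the remainder will go unassigned. As these criteria are unvalidated, we will first verify that they distinguish our two standards.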